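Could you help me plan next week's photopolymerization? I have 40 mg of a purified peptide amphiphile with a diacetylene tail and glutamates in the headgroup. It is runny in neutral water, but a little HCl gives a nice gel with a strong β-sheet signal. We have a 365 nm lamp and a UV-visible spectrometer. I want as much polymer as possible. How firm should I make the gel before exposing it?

You may not need a gel at all, so begin with the runny solution. It can already contain long fibers. Acid strengthens assembly by removing charge, but it can also reduce polymerization, apparently because the reaction requires a particular orientation of neighboring diacetylenes. Neither firmness nor a β-sheet signal shows that you have that orientation.

1. Prepare about 5 mM amphiphile at pH 7 in water without added salt, with matching portions at pH 5 and 9.
2. Irradiate them identically, taking spectra at intervals from 30 seconds to one hour.
3. Integrate each spectrum from 400 to 700 nm, and let that polymer signal decide the pH. Also calculate A640/A530, which is high for ordered, blue polymer. Neither number is an absolute conversion.
4. Repeat with smaller pH steps around the winner, even if irradiation only thickens it.

Neutral pH is a starting point with narrow evidence behind it, and your molecule may peak elsewhere. Trust your spectra, and screen again if you change the sequence, salts or lamp.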